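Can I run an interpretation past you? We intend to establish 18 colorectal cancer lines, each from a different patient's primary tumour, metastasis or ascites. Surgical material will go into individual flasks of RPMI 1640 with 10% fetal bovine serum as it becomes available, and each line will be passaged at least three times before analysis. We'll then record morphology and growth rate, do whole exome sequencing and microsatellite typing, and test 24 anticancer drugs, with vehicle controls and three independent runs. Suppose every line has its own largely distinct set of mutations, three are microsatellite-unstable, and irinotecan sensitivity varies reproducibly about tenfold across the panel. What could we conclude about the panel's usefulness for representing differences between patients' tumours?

My first question is whether these would really be 18 independent lines. Cultures established over months share hoods and reagents, and a vigorous line can overgrow a struggling primary culture within a few passages. But that would leave two lines with nearly identical exomes, including their inherited variants, whereas yours are largely distinct. A mixture substantial enough to drive the drug response should also show another line's private variants at unusual allele fractions. Sharing a few KRAS or TP53 hotspots would be ordinary. A label swap or an outside line isn't strictly excluded, but nothing points to either, and one such error would not erase the panel's diversity. Matching short tandem repeat profiles to patient tissue would confirm individual attribution.

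Next I wonder whether culture could have created the differences. Growth in serum selects certain tumours and subclones, but a few passages would hardly generate distinct mutation sets or microsatellite instability. Three unstable lines out of 18 is about 17%, which is plausible for colorectal cancer. Selection therefore limits how completely the panel covers patients' tumours, while leaving the observed differences meaningful.

I also consider proliferation, since irinotecan acts mainly on cells replicating DNA and faster lines can look more sensitive. That could contribute to the tenfold range, but it would probably need large growth differences closely tracking sensitivity to explain all of it. Your recorded growth rates will show whether that is so.

I would conclude that you have a useful panel of genetically distinct colorectal cancer models, covering both microsatellite classes and showing reproducible differences in drug response. It is suitable for studying variation between tumours and generating hypotheses about sensitivity. Claims about population frequencies or a particular donor's clinical response would need further evidence.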